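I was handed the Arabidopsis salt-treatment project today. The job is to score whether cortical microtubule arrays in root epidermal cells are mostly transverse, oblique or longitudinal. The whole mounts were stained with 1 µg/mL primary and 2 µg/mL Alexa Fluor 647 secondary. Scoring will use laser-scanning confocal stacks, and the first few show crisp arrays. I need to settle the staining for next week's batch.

Does anything need changing? If these roots were destined for dSTORM, I would worry about background and overlapping blinks, and titrate the secondary toward 0.04-0.1 µg/mL while watching filament continuity. Even then I would have to test it, since labs disagree on the benefit. But I am scoring confocal stacks. The pinhole rejects unfocused light, and nothing depends on isolating single molecules. Such a dilution would just cost me signal. I will stay at 2 µg/mL, match acquisition settings across treatments, check for saturation, and score the orientations as usual.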